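A cell biologist would naturally assume that the structural protein Gag, spun out of filtered culture fluid, represents non-infectious virus-like particles. Yet I read that a mutant making no recognisable particles can pellet well, probably because its aggregates ride on membrane scraps.

My ecology reading is similar. Soil fungi summed as "plant pathogens" can suggest more disease pressure on grass, when the one responsible probably parasitises moss. Both measurements gather more than the thing of interest.

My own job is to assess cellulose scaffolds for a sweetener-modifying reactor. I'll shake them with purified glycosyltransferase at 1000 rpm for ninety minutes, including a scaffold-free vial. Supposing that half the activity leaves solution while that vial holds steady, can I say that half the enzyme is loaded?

I too would be giving a broad total a narrow name, so every other contribution would inflate it. Vanished activity is my pellet or pathogen sum, and enzyme inactivated in solution is my membrane debris or moss fungus. Half is therefore an upper limit, and I would underrate each bound molecule.

The particular trouble here is that shaken cellulose can inactivate unbound enzyme, which a stable scaffold-free vial can't exclude. Yield can appear doubled and effectiveness halved. I'll measure protein before loading and in supernatant plus rinses, check for precipitate, and take the fraction removed as yield. Effectiveness will be the rinsed scaffold's activity divided by what that mass of fresh enzyme would deliver.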